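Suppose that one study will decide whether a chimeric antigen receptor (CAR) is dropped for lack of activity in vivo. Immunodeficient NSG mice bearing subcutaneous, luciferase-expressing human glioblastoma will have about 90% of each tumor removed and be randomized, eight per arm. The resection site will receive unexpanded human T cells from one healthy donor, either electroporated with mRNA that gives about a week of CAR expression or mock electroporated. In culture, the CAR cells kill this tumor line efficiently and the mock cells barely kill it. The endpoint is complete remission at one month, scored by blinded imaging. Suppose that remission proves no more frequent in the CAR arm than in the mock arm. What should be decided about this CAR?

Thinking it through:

A remission here means that luciferase light has fallen below detection at one month. Blinding protects the scoring, and a subcutaneous site leaves little tissue to hide regrowth, so imaging is not a major worry. Surgery will leave variable amounts of tumor, but randomization keeps that from systematically favoring either arm. Eight mice per arm is more limiting, since even four remissions against none gives a two-sided exact probability of about 0.08. Still, that could serve as a screen for a dramatic effect, provided the control tumors regrow.

That depends on the mock cells being as inactive in mice as in culture. They retain their native T cell receptors, and the donor is unrelated to the tumor. Typically, a few percent of T cells recognize another person's HLA molecules. In a short killing assay, so few unprimed cells would do almost nothing. Over a month in an NSG mouse, which cannot reject them, they can become activated and multiply, and seven doublings would expand them more than a hundredfold. We are also placing fresh cells with ample proliferative capacity directly beside a small remnant in an inflamed wound.

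Meanwhile, the CAR disappears after about a week, leaving both arms with essentially the same kind of T cell for three weeks. The CAR could clear tumors early and the mock cells catch up by the time we score. We cannot say how likely that is with this donor, but it is a substantial risk. Frequent remission in both arms would leave little room to show benefit, whereas regrowth in both would count against this regimen being curative.

The CAR should not be dropped on equal remission rates alone. We should include a resection-only arm to reveal what mock cells contribute, and image tumor burden during the first week. Dropping it becomes reasonable if mock-treated tumors regrow and the CAR shows no advantage even while it is expressed.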